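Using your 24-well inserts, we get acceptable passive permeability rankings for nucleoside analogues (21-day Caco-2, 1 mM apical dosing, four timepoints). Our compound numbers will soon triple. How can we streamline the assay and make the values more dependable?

I'd cut to two timepoints and standardise the controls, but first check that your rankings really are passive. Caco-2 cells have nucleoside transporters and efflux pumps, and dosing at 1 mM doesn't remove their contribution. Even a saturated carrier can dominate the flux of a poorly permeable analogue.

Take six to eight representative compounds and run them in both directions at 0.1 and 1 mM, with and without transport blocked. Dipyridamole at 10 to 30 µM on both sides inhibits equilibrative transporters, and sodium-free buffer tests the concentrative ones. If apparent permeability (Papp) is unaffected by concentration, direction and blockade, keep your conditions. Otherwise, screen with the relevant block, adding an efflux inhibitor if the efflux ratio exceeds about two.

For the routine assay:

- Recalculate your existing data using only two timepoints, such as 60 and 120 minutes. Adopt them if rankings hold and less than 10% of the dose crosses.
- Run triplicates in HBSS with HEPES at pH 7.4 and 37 °C, with gentle shaking and DMSO fixed at 1% or less.
- Include atenolol, metoprolol and one of your own analogues on every plate to reveal drift.
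- Check TEER beforehand and Lucifer yellow afterwards. A typical cutoff is 0.5 to 1 × 10⁻⁶ cm/s, and I'd use the stricter end because small leaks distort values for polar compounds.
- Sample the donor at the start and end, aiming for 80 to 120% recovery. Low recovery can reflect deamination, cleavage or trapping as phosphates inside cells.
- Seed weekly from one cell bank within a narrow passage range.

If you use LC-MS/MS, pool samples after the assay to save instrument time. Avoid dosing analogues together, since they can compete for transporters.

If capacity is still short, 96-well inserts are the next step, bridged with about ten known compounds. PAMPA is a cheaper prescreen for lipophilic analogues and prodrugs, but it separates polar nucleosides poorly.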